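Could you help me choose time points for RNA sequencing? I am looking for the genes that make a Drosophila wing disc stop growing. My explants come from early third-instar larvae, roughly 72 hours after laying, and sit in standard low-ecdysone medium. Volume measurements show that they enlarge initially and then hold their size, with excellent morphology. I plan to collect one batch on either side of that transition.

Sequencing now could give you culture-stress genes mislabelled as a stopping programme. Young discs can stall in this medium despite looking normal, possibly because extracellular adenosine inhibits proliferation. First, split freshly dissected siblings between vehicle and 8.3 ng/ml adenosine deaminase, which removes adenosine. Follow hourly volume growth and late mitoses. This check matters because the reported benefit is only qualitative. If treated discs grow past your transition, it depended on the medium, and you should redesign the sampling. If they also stall, investigate oxygen, compression and insulin before claiming an intrinsic limit.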